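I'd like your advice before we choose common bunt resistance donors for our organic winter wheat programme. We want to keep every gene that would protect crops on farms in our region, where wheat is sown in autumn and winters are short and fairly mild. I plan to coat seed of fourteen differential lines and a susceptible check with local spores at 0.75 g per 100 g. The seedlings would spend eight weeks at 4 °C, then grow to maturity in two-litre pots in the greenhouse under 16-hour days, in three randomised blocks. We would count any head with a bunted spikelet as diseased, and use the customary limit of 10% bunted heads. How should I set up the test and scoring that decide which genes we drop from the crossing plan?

Dropping a gene is the costly mistake here, so we should ask whether a line could fail in our pots yet protect a local crop.

The spores go on at 0.75 g per 100 g, which is a heavy challenge, but useful for preventing escapes. Poor viability or weak infection would show in the susceptible check, and local spores give us relevant virulences, provided the collection represents several farms.

Next, the fungus enters the coleoptile and must reach the growing point before the stem elongates. Resistance acts during this period, and some bunt resistance is sensitive to temperature. Eight unbroken weeks at 4 °C could favour the fungus or weaken a gene that holds through our short, mild winters. Forcing under 16-hour days could shift the outcome again. The check cannot reveal this, because it has no resistance to lose, and all three blocks would share the bias. Simply shortening the cold would risk incomplete vernalisation.

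At harvest, one bunted spikelet counts the same as a destroyed head. That is defensible, since either contaminates seed, but pots hold few plants and their tillers are not independent. A couple of infected plants could push a line over 10%. Nor does that limit necessarily mean the same thing in a greenhouse as on a farm.

So we should let an autumn-sown local field nursery decide, and use the greenhouse only to rank donors provisionally. We would sow all fifteen entries with the same inoculum into cool soil, in three randomised blocks of about 50 plants per entry, for two seasons. We would keep the any-spikelet rule and drop a gene only if its line clearly exceeds 10% bunted heads in both seasons, keeping borderline cases in the crossing plan.

Our one precaution is to accept a season only if the check reaches roughly 50% bunted heads, since mild weather can allow escapes.

We can expect fully defeated genes to fail in both settings, while some useful ones may fail only in pots. We cannot say which, but we can be fairly confident that greenhouse failure alone is insufficient grounds for dropping one.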